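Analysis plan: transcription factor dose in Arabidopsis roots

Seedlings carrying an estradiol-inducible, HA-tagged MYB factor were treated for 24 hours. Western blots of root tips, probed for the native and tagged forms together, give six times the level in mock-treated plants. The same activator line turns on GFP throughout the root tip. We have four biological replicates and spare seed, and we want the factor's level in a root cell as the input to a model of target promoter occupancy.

Before assigning sixfold to any cell, we will count how many cells accumulate the factor. GFP maps the activator's activity, but the MYB protein may build up in only some of those cells, and grinding roots hides this.

1. Immunostain the factor in treated and mock roots, matching the blots' age, dose and timing.
2. Locate every nucleus with DAPI and record unsaturated, background-subtracted intensities.
3. If the whole distribution shifts together, keep sixfold. Otherwise, use a threshold from mock roots to obtain each seedling's responding fraction, f.
4. Convert the blot ratio B to the responders' level, R = 1 + (B − 1)/f. Should f be 0.2, R would be 26, with the median cell at baseline.
5. Bootstrap over biological replicates, vary the threshold and compare R with the images.
6. Calculate occupancy separately at R and at baseline, weighting the outputs by f and 1 − f, because binding saturates.

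The conversion assumes similar cell sizes and baselines, and unchanged nonresponders. How often uniform drivers give patchy protein is unknown, so the stain will decide for this line.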